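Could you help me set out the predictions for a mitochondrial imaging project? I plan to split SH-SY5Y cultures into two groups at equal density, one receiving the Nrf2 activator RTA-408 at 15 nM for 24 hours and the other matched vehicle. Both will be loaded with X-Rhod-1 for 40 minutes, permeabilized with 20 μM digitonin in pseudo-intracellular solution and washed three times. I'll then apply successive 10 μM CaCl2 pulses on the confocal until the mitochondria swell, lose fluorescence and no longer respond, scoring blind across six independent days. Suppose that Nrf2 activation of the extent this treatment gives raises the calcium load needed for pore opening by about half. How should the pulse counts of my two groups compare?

The pulse count stands in for the calcium that mitochondria accumulate before the pore opens, so the prediction depends on how closely calcium added tracks calcium taken up.

One concern is that this relationship need not be proportional. Adherent cells may remove little calcium from a comparatively large bath, so successive additions can raise free calcium and speed uptake. If uptake rose in proportion to the number of pulses already given, accumulated load would grow roughly with the square of the count, and a 50% higher threshold would require only about 20 to 25% more pulses. If each pulse delivers a similar load, the increase would be near 50%. Any chelator in the solution would also add an initial lag to both groups. These effects alter the size of the difference but preserve its direction, provided bath volume and pulse intervals are matched.

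A second concern is that fluorescence could disappear through bleaching or dye leakage without pore opening. To mislead, that loss would have to reach the endpoint before calcium overload did. Gradual fading is unlikely to be confused with swelling, loss of signal and failure to respond occurring together, and permeabilization and washing remove most of the cytosolic dye that could obscure this event.

The RTA-408 group should therefore need more pulses than vehicle, with about 1.5 times as many as the first approximation. For illustration, if vehicle cells fail after six pulses, treated cells should fail after about nine, or nearer seven or eight if uptake accelerates as bath calcium builds. The counts are a sound comparative measure of resistance to pore opening, although their ratio is not an exact measure of matrix calcium capacity.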